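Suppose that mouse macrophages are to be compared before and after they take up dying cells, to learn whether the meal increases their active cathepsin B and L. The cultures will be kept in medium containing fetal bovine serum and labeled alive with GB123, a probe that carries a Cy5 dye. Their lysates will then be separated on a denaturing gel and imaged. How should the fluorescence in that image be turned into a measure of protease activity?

Start from what the scanner detects, which is dye. GB123 is fluorescent before and after its reactive group, the warhead, attacks an enzyme. Every lane can therefore be written as a sum:

Lane signal = labeling through the warhead + labeling that does not need the warhead.

Using the lane total as activity assumes that denaturation reduces the second term to zero. In serum-grown human glioblastoma cells, it does not. There, GB123 gives a strong band near 66 kDa, and so does GB125, an analog whose warhead is replaced by an unreactive amide. The protein appears to be serum albumin. That observation comes from glioblastoma cultures, so for macrophages the second term has to be looked at directly.

Because GB125 can contribute only to that term, it shows where the background lies. Because the gel sorts proteins by size, background near 66 kDa can be kept apart from the much smaller cathepsins. The procedure follows from these two facts.

1. For fed and unfed macrophages, label parallel wells with GB123 or GB125, keeping concentration, time, medium and washes identical.
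2. Include wells that receive a cathepsin inhibitor ahead of GB123.
3. Load equal protein in neighboring lanes and image the Cy5.
4. Assign any band that is strong with both probes to background. This step matters most, since including such a band overstates activity.
5. Identify the cathepsin B and L bands by their size and their disappearance with the inhibitor, and integrate each alone.
6. For each enzyme, calculate relative activity = its band in fed cells / its band in unfed cells.

The same reasoning suggests a probe that stays dim until it reacts. The quenched probe GB119 does reduce the 66 kDa band to a weak one in glioblastoma cells, but it reports mostly cathepsin L and largely misses B in culture. Since both enzymes are wanted here, use GB123 and calculate the ratios band by band.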